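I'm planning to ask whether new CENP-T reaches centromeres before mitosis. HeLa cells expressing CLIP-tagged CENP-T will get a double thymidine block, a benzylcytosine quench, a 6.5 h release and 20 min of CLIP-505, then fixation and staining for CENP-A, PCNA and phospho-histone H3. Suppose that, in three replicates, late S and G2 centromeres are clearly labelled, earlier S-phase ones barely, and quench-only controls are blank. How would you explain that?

The quench blocks CLIP-tagged CENP-T present at the G1/S arrest, so subsequent fluorescence marks protein that became available during the 6.5 h release. Incomplete quenching could make old protein look new, but it would have to leave enough reactive tag to produce clear centromeric foci. The blank quench-only controls rule that out at the relevant sensitivity.

A more substantial question is whether the schedule creates the apparent window. Because the chase starts at G1/S, any protein that loads continuously would also appear during S and G2. However, all cells are fixed after the same interval, so those in earlier S have had as long to make and deposit tagged protein as those in late S. Simple accumulation with time should label both. The earlier cells might have recovered slowly from thymidine and made less protein, but thymidine chiefly stalls DNA synthesis while translation continues. Their synthesis would have to be severely depressed to explain near-blank centromeres, so a link to cell cycle stage is more likely. The schedule does leave G1 untested, but that cannot undo loading seen before division.

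Labelled cells could also mislead if they had already passed through mitosis. That is implausible on this scale, since HeLa cells generally need roughly 8 to 10 h after release to divide, and late S PCNA patterns and G2 phospho-histone H3 staining independently establish their position.

The best explanation is that newly made CENP-T assembles at centromeres before mitosis, with incorporation rising in late S and evident in G2. This differs from new CENP-A, which loads after mitotic exit. G2 signal may include protein deposited in late S, and the experiment does not distinguish net addition from exchange or exclude further loading at other stages. For the tagged protein in these cells, the answer to the question posed is yes.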